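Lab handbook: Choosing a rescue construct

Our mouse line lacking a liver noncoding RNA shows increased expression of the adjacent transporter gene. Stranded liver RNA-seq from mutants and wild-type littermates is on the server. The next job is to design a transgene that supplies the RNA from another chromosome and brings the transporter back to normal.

Before ordering anything, check whether the deletion sends transcription into the transporter. Supplying RNA cannot replace a missing termination signal.

1. Plot uniquely mapped coverage by strand through both flanking genes in both genotypes. Magnify weak intergenic signal, because gene counts hide it.
2. Mark wild-type starts and ends, including unannotated antisense RNAs near CpG islands. Any transcript that keeps its promoter but loses its end can invade a neighbor, even a divergent one.
3. Follow these transcripts in mutants, since they may fade before arriving.
4. Test strand-specific counts between genotypes in retained windows flanking the deletion. Compare reads per kilobase per million mapped reads to judge whether the extension could supply the transporter's gain.
5. Assemble mutant reads de novo and confirm joins by strand-specific RT-PCR, because coverage cannot prove continuity.
6. Examine a tissue where the locus is silent, since readthrough should follow promoter activity.

If an extension reaches the transporter, test causation by restoring a terminator first. Normal function remains unresolved. How often this happens is unknown, so check each allele.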